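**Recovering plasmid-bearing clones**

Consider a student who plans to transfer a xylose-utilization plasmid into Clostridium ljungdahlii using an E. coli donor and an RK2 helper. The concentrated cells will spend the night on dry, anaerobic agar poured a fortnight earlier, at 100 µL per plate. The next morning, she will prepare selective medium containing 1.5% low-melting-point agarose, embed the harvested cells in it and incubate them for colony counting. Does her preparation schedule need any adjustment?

Prepare the selective agarose that morning, as planned. Fresh medium lowers yield in helper-assisted C. ljungdahlii matings when it is the agar on which the cells mate, and a large spreading volume lowers it too. The student avoids both losses by putting 100 µL on dry, fortnight-old plates. Her only fresh medium meets the cells after plasmid transfer has taken place, and it has to be molten for them to be mixed in. She should cool it to about 37 °C, add the harvest anaerobically and pour.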